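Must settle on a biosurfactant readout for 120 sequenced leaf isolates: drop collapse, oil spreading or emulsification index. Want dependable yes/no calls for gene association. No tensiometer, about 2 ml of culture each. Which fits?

I'd use oil spreading. It needs only about 10 µl per test, picks up weaker producers than drop collapse usually does, and gives you a diameter, so you can see whether the isolates really fall into two groups before calling them.

Grow three independent cultures of each isolate to stationary phase in the same medium, typically for 48 to 72 hours, and spin out the cells. Put 20 to 30 ml of distilled water in a 90 mm Petri dish, add 10 to 20 µl of crude oil, and let it form a film. Gently place 10 µl of supernatant in the centre and photograph the clearing beside a ruler at 30 seconds. Dyed mineral or vegetable oil can substitute, but check that it forms a usable film. Use a fresh dish each time and keep detergent residues and Tween out of everything.

Include uninoculated medium and a known producer or surfactant standard in every session. Pilot a dozen isolates, then fix a cutoff clearly above the blanks before looking at genotypes. Call an isolate positive or negative when all three cultures agree, repeat the others, and leave persistent borderline cases out of the binary analysis.

Drop collapse makes a good confirmation, and is the better primary screen if 360 dishes is too many. Put 5 µl of supernatant on a plate lid thinly coated with mineral oil and score it after a minute, accepting that weak producers may be missed. I'd skip the emulsification index, since it normally uses your whole 2 ml in one test and measures emulsion stability, which polymers can provide without much surfactant activity.

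Record the final OD so that poor growers aren't scored as true negatives, and freeze the spare supernatant for retests. Finally, plot the calls on your tree. If the isolates span several genera, test associations within groups where numbers allow, because unrelated producers often use different genes.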